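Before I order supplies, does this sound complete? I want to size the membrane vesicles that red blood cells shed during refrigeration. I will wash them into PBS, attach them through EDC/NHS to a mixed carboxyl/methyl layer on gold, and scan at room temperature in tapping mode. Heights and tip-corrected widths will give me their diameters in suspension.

It lacks a test of whether pliable particles survive sticking unchanged. A support can spread them, tear them or catch only some, and only spreading leaves the volumes usable.

Exosomes on that layer flatten, probably owing to hydrophobic contact and direct bonding. Their volume-equivalent diameters also fall by about half, possibly from rupture or biased capture. Your vesicles could differ, but I suspect you would undersize them and underestimate the membrane that each carries away.

Since calculating volumes would not rescue that, order mica too. Coated with poly-L-lysine and glutaraldehyde, it collects more exosomes and keeps them taller than the gold does. Give it 30 minutes each with 0.01% poly-L-lysine and 0.2% glutaraldehyde, rinsing after both. Put one stock on both supports, look for sparse coverage and missing large vesicles, and adopt the one closer to electron microscopy.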